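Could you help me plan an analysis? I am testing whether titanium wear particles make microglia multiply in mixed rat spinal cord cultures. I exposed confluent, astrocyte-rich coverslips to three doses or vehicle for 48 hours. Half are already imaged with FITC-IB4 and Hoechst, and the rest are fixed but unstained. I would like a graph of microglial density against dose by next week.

Build that graph from the spare coverslips, stained for Iba1. IB4 can leave ramified microglia lost among the astrocytes while showing round ones clearly. If titanium simply rounds cells up, your present images could show a convincing dose response without any extra cells.

Permeabilize and block all groups together, then incubate overnight at 4°C with rabbit anti-Iba1, starting at 1:800. Follow with a Cy5 secondary for an hour, Hoechst, and FITC-IB4 in calcium-containing buffer. Take at least ten random fields per culture with unchanged settings, without consulting the green channel.

For density, count all nuclei within Iba1-positive bodies. On a second graph, plot the proportion of those cells that are round and IB4-bright. If only that proportion rises, you have a shape change without evidence of population growth.

The lectin's blind spot has been described only qualitatively, in cortical cultures, so check it in spinal cord. Score your vehicle images with Iba1 hidden, then uncover it and tally the round and ramified cells you overlooked.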